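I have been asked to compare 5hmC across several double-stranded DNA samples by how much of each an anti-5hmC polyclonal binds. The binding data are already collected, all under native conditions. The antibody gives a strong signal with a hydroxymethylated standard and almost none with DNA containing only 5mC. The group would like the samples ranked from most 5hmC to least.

Ordinarily I would rank by signal, but that assumes every hmC is equally visible. In a duplex, recognition can depend on the CpG's opposite cytosine. A polyclonal may bind hmC/mC and hmC/hmC yet barely bind hmC/C, even when concentrated. Our clean 5mC control cannot exclude this, since mC can assist recognition without being bound itself. Evidence for the effect is thin, so I will titrate our lot against otherwise identical hmC/mC and hmC/C duplexes and compare shifted/(shifted + free) on a native gel. If they differ, I will remeasure the samples fully denatured before ranking them.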